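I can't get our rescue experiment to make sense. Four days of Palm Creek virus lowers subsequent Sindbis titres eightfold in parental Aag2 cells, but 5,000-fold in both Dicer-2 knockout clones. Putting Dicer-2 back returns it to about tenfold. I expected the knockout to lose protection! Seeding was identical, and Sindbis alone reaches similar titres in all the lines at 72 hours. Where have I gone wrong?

Your knockout and rescue probably worked, but the extra suppression may not be protection. I'd consider three explanations.

1. Most likely, Palm Creek virus makes the knockouts too sick to support Sindbis. Without RNAi, a normally harmless virus can become cytopathic, and restoring Dicer-2 would prevent that. Identical seeding and Sindbis-only controls wouldn't reveal it. Give every line Palm Creek alone and check appearance, cell counts and MTT signal against its own mock on days four and seven, since damage can emerge after challenge. If the knockouts fare worse, Dicer-2's role in exclusion remains unresolved. Try a lower dose, a shorter interval or persistent infection (if they survive it), matching densities at challenge and rechecking viability through harvest.

2. Without Dicer-2, Palm Creek virus may reach higher levels or more cells and exclude Sindbis more strongly. Measure Palm Creek RNA in every line on day four, using leftover samples if you have them. Then lower its dose in the knockouts until the load at challenge matches the parentals. Suppression falling to about tenfold supports this only if viability is comparable at both doses, since less virus can also mean less damage.

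3. The knockouts may respond differently to infection, for example with stronger stress or immune signalling. Pursue this with RNA-seq only if the extra suppression persists in healthy cells at matched viral loads.

In the next run, also titre Sindbis at 24 and 48 hours, since a 72-hour plateau can hide differences between lines. Aag2 cells often carry cell fusing agent virus and Phasi Charoen-like virus, so check the same RNA for both, as they may also rise without Dicer-2.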